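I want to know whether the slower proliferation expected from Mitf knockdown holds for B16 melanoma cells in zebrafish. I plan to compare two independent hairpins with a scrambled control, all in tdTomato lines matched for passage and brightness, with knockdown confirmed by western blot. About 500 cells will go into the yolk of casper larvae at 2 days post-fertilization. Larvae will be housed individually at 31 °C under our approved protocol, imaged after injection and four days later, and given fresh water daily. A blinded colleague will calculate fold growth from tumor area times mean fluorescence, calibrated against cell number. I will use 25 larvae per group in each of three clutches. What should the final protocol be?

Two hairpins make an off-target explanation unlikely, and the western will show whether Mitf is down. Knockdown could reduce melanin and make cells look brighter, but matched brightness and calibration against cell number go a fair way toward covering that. What different histories could give me the same final image? Cells might divide slowly throughout, or multiply quickly and then die, and only the first would mean slower proliferation. With nothing recorded between injection and day four, I could not tell them apart.

Which history B16 follows had to be discovered by watching grafts, as general principles do not supply it. In yolk at 31 °C, burden tends to rise for roughly three days and can then plunge between 5 and 6 days post-fertilization. This rests on little evidence, and results in yolk vary among labs, so my own time course must decide.

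I will image a pilot clutch daily, with scrambled cells in either yolk or perivitelline space, noting any darkening that could mimic loss. I will then fix the site and analysis day where controls are demonstrably growing and run the full comparison with daily images. Growth up to that day will be my test of Mitf knockdown, with subsequent loss reported separately.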